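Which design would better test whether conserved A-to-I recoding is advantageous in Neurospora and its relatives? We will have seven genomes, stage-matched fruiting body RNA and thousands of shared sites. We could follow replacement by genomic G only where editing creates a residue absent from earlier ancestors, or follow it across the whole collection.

The first design uses origin as a proxy for usefulness. Such a proxy fails when useful and merely corrective traits can arise alike. Restoration shows that G was once acceptable, which either account allows, and a novel residue may now be best encoded by G. You would lose power without obtaining a purely adaptive set.

Take the whole collection, and bound its composition assuming that editability brings nothing. Treat sites edited below 5% as preferring A. Their recoding-to-synonymous ratio, multiplied by the synonymous count above 10%, limits how many strong recoding sites prefer A, provided stronger unwanted editing is purged at least as readily. The others must prefer G. Predict substitutions using the background nonsynonymous rate for the first class and the synonymous rate for the second, then test whether significantly fewer occurred.

The cephalopod evidence is mixed and cannot predict your outcome. Repeat with other species subsets and, separately, other rules for inferring ancestral editing, always excluding the tested descendant from that inference.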